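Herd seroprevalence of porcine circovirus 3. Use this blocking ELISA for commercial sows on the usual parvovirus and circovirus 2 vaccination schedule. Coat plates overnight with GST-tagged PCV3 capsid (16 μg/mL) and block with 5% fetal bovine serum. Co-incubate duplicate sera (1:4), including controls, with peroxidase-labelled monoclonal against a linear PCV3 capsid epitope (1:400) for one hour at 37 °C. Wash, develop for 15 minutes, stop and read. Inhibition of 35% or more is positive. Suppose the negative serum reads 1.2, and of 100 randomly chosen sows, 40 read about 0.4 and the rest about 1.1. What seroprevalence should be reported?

Report an apparent seroprevalence of 40%, with a 95% confidence interval of roughly 30 to 50%.

Inhibition is the fraction of the negative serum's signal that is lost. A reading of 0.4 against 1.2 gives about 67% inhibition, and a reading of 1.1 gives about 8%. The cutoff corresponds to a reading of 0.78, so 40 sows are clearly positive and 60 are clearly negative.

Since these sows are vaccinated, it is natural to wonder whether circovirus 2 antibodies could be doing the blocking. They would have to bind at or close to the monoclonal's epitope well enough to exclude about two thirds of its binding. That is unlikely, because the two capsids share only around a third of their amino acids, and parvovirus capsid is more remote still. The herd also supplies its own comparison, since the 60 negative sows are on the same vaccination schedule and barely inhibit at all. The 40 blocking sera are best explained by exposure to PCV3.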